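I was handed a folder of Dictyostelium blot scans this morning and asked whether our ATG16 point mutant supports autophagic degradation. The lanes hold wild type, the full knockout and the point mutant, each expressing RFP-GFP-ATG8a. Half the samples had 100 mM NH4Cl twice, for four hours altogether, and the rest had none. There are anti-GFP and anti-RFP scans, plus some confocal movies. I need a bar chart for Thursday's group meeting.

What should count as product? My reflex is free GFP at 27 kDa, which would be right for a GFP-only tag. This reporter, though, can lose its ATG8a and survive as linked RFP-GFP, around 54 kDa, with no free GFP to see. If I dismissed that band as an intermediate, I could end up plotting three empty bars and missing even the knockout's defect.

So I'll get the sizes from the plasmid map, linkers included, and read the scans from 20 to 100 kDa. I want a 54 kDa band that shows with both antibodies and fades in the knockout. That check matters because the pattern is known from just one construct and treatment.

Then I'll box the 54 and 70 kDa anti-GFP bands, remove background and plot their intensities as I54 / (I54 + I70) for the treated lanes. Any 27 kDa signal joins both top and bottom only if it tracks autophagy.

I'll label the axis "fraction cleaved", since it isn't a rate, and see which control the point mutant resembles.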